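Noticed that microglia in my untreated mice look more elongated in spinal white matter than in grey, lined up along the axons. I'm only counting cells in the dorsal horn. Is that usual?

Yes, that's normal. White matter microglia tend to have elongated cell bodies and processes that run parallel to the axons, while grey matter microglia branch more evenly in all directions. The difference is most obvious in longitudinal sections. In transverse sections, many white matter cells are cut end on and look smaller or less branched.

It won't affect your dorsal horn counts as long as your outline excludes the dorsal columns and Lissauer's tract. Draw the boundary using DAPI, NeuN or a darkfield image with the microglial channel hidden, keep to the same segments and laminae in every mouse, and report cells per unit area or volume. If you later measure morphology, analyse grey and white matter separately, since the normal white matter shape can be mistaken for activation.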